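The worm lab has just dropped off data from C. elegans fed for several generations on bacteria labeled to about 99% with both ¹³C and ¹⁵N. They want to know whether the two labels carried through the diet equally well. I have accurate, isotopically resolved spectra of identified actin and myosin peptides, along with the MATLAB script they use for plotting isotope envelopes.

Most people would start by typing 99% into isotopicdist and then recalibrating when the overlay missed. I need to remember that the function itself can miss by 5 ppm or more on such heavy peptides, and no recalibration repairs that. My question hangs on the 6.3 mDa separating a carbon shift from a nitrogen shift, so I need predictions good to 1 ppm.

My first task is therefore to replace that call with direct centroids from emass. Since the reported error has had little independent checking, I want a reference of my own. Complete labeling should raise the monoisotopic mass by 1.0033548 Da times the carbon count plus 0.9970349 Da times the nitrogen count, and the simulator should hit that within a fraction of a ppm.

After that, I will vary both abundances for long, bright peptides, ending with 0.1 percentage point increments. I will score by intensity RMSE, with base peaks at 100 and zero observed intensity wherever nothing lies within 1 ppm. If the worms show an extra low-mass tail, I will suspect mixed labeling and quote a range.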